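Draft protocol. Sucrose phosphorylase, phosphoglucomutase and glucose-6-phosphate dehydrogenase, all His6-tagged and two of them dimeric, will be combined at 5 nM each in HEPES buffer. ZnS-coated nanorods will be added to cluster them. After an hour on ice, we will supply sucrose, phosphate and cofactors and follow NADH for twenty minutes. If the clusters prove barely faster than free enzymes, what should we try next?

Comments. Before changing materials, look at the step where all the components meet their support at once. When binding is fast and tight, things tend to stay where they land, so their order of arrival probably decides which become neighbours. Here the dimers can bridge rods and fix an arrangement that takes no account of which enzyme feeds which. Flux could fall short of what the rods allow, and you might discard a useful support.

With tagged multimeric enzymes on nanoplatelets, addition in pathway order can give more flux than premixing, while reverse order gives less. Results differ between labs, and for rods this is only a suspicion, so test it as follows.

1. Put buffer and rods in the tube. Add the phosphorylase, mutase and dehydrogenase in that order, mixing gently and waiting 10 minutes after each.
2. In another tube, add a third of the rods before each enzyme, with 10 minutes between additions. This can raise flux further on quantum dots.
3. Prepare premixed and rod-free controls at identical enzyme concentrations, making all four preparations in triplicate.
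4. Give them the same final incubation, add substrates and cofactors, read without shaking, and keep the fastest.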